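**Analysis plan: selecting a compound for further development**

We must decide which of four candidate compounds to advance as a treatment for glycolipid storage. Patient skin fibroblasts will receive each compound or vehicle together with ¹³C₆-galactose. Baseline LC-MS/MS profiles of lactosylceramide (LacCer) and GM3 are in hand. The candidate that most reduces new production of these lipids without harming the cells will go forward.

Because fibroblasts burn galactose poorly, the tracer cannot be expected to replace their fuel. All wells will therefore retain 25 mM glucose alongside 2.5 mM tracer. Although dilution arguments favor less glucose, reducing or omitting it reportedly weakens labeling considerably, which could obscure differences between candidates. That evidence is thin, so any change requires a 24-hour pilot at 0, 5 and 25 mM glucose.

We will rank compounds on summed M+6 and M+12 per milligram of protein, relative to vehicle. Epimerization labels the glucose residue too, so M+6 alone captures under a third of labeled product.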